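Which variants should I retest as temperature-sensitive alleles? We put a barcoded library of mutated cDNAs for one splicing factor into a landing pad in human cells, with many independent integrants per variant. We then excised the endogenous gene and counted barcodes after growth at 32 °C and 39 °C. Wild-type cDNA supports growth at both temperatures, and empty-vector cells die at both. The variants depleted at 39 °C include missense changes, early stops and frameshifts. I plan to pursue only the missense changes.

A hasty missense-only list can miss the cause when an unknown gene is needed only at high temperature. A complete loss then permits growth in the cold, so in an open exome search you would keep truncations and avoid penalizing genes that are dispensable at 37 °C.

However, your empty-vector cells die at 32 °C. You are varying one known gene, and you have shown that cells need it at the permissive temperature. A null therefore cannot give the conditional growth you want, and your plan is sound.

Set aside the early stops and frameshifts, using them as a reference for complete loss of function. Choose missense variants whose barcodes behave like wild type at 32 °C and like that reference at 39 °C, with agreement across independent integrants. Conservation and predicted destabilization are reasonable tie-breakers. Then rebuild each chosen variant individually, excise the endogenous gene at 32 °C, and measure growth at both temperatures beside the wild-type and empty-vector controls.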